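Biological material goes on reacting while it waits, so what we finally measure may be less than what we started with.

Refrigerated cattle blood is one example. Its neutrophils, short-lived white cells, begin dying within hours despite the cold. By evening, a morning sample can make a healthy animal's defences look feeble.

Drug analysis offers another. A fragile metabolite can vanish during lengthy plasma preparation, probably by breaking down into a related compound. The radioactive label is still recovered, so the analyst may decide that the metabolite never circulated. In both fields, a loss along the way is blamed on the source.

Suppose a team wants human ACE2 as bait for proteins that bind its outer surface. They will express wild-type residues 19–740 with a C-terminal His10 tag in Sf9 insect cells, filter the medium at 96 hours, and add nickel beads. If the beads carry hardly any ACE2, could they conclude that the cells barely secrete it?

Here the wait is the culture itself, during which an active enzyme has days to alter whatever it can reach. Tagged protein corresponds to the healthy neutrophil or intact metabolite, and the beads count only that form. Secretion will be underestimated, and a productive culture may be discarded.

ACE2 is a zinc carboxypeptidase, which removes residues from protein ends, and it probably removes its own tag. Unlike the blood, it cannot be rescued by prompt handling after collection. The team should blot the medium with anti-ACE2 and anti-His antibodies: strong ACE2 with weak His indicates tag loss. Since bait needs no activity, they should introduce T371W, which blocks the substrate pocket, preserves the tag and yields about 10 mg/L.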